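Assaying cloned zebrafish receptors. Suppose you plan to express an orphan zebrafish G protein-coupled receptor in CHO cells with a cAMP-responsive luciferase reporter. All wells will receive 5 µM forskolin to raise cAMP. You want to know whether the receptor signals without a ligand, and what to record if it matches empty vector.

1. Withhold "inactive". In HEK293T cells at this dose, the receptor ADGRA3's C-terminal fragment looks nearly silent because Gs stimulation offsets Gi/o inhibition. Yours would be missed if it behaves likewise.
2. Titrate receptor DNA at 0, 5 and 50 µM forskolin, dividing by matched vector readings, to look for reversal.
3. Run everything with and without pertussis toxin S1, which uncouples Gi/o except Gz, to expose hidden stimulation.
4. If the direction reverses or S1 uncovers a rise, treat the activity as masked, and confirm in Gs knockout versus parental cells at 5 µM.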